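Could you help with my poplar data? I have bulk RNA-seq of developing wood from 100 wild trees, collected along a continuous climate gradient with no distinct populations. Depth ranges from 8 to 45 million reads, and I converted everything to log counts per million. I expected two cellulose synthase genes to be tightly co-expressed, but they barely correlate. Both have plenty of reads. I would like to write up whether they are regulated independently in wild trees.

Hold off on that conclusion. Counts per million assumes that every gene grows in step with the read total, and many do not. If one of yours outpaces the total while the other lags, their opposing trends can cancel real co-expression. Abundant reads are no protection.

Start by logging each tree's total filtered raw counts, and call this L. Obtain the Spearman correlation of every normalized gene with L, whatever your PCA looks like. For 100 trees, only about 5% should fall beyond ±0.2 by chance. Look for an excess at both ends, and plot your two genes against L.

If there is little dependence, your scaling can stand. Otherwise, each gene needs its own adjustment. RUV-III with pseudo-replicates requires fairly homogeneous groups, which you lack, so fit log expression = a + b·L separately for each gene and correlate the residuals.

Also plot L against climate, because the regression will strip out any biology that travels with depth. Finally, check that other familiar gene pairs survive, and measure this pair on an independent platform.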